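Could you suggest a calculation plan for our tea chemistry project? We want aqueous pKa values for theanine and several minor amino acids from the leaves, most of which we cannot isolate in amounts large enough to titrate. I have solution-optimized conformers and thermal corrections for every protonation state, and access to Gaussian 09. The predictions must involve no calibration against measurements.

The usual IEF-PCM calculation with UAKS cavities tends to overestimate pKa, apparently through its handling of electron density outside the cavity. Run compensated D-PCM single points instead: `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Expect roughly half a unit to one unit less error, a gain that vanishes without `ICOMP=4`. Keep this moderate basis.

Compute water and hydronium identically. For proton transfer to water, pKa = ΔG/1.364 − 1.74 (kcal/mol, 298 K, all species 1 M). The supporting evidence is narrow, so check a known analogue such as glutamine first.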